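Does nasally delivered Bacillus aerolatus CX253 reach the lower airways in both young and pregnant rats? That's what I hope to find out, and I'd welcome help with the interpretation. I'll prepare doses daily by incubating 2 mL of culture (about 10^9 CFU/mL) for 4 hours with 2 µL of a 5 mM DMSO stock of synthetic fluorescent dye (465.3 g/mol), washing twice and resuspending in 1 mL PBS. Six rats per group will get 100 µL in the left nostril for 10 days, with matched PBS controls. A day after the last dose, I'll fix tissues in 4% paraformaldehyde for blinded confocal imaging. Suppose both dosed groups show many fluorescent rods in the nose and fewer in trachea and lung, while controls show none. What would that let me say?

A dye like this marks the cells present during staining, and washing removes most of what is unbound. Yours is about 5 µM in 0.1% DMSO, which is mild exposure, and each rat gets roughly 2 × 10^8 freshly labelled CFU daily. Fluorescent rods absent from controls are therefore best explained as the bacteria you gave.

Could the label slow their growth? That would matter for measuring colonisation, but bacteria need not divide to be carried down an airway. Any loss of fitness would also tend to reduce their numbers, so it would not explain finding them in the lung.

You could say that nasally delivered CX253 reaches the trachea and lungs in both young and pregnant rats, and is detectable there a day after the last of ten doses, with fewer cells seen than in the nose. Report how many of the six rats per group were positive at each site. The conclusion applies to this 100 µL dosing regimen and concerns location, since fixed images do not show whether the cells were alive or multiplying.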